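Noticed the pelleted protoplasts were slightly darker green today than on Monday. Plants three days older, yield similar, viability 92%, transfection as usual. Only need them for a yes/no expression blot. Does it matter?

No, it doesn't matter, so go ahead with the blot. Slightly older leaves often have a little more chlorophyll per cell, and a pellet also looks darker when it packs more tightly. Similar yield, 92% viability and normal transfection tell you much more than the colour does, and they all describe a good prep.

There is nothing to change in your protocol, and the usual habits are enough to get a clear yes or no:

1. Harvest at your normal time, typically 6 to 16 hours after transfection. Spin at about 100 to 200 g for 2 minutes and remove as much liquid as you can, because leftover salts can distort the lanes.

2. Freeze the pellet or lyse it straight into SDS sample buffer. Around 20,000 to 50,000 cells per lane is a reasonable start for a well expressed tagged protein. Go by cell number, since chlorophyll per cell may differ a little between preps.

3. Heat a soluble protein at 95 degrees for 5 minutes. For a membrane protein with several spans, use 37 degrees for 20 to 30 minutes, as boiling can aggregate it.

4. Run untransfected cells and, if you have one, a known positive with the same tag. These let you trust either a band or an empty lane.

5. Stain the membrane with Ponceau before blocking to confirm loading and transfer. The heavy band near 55 kDa is the Rubisco large subunit, which can mask a protein of similar size or give a false band, so compare that region with your untransfected lane.

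Keep half of the lysate in the freezer so that you can rerun a faint result without making more protoplasts.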